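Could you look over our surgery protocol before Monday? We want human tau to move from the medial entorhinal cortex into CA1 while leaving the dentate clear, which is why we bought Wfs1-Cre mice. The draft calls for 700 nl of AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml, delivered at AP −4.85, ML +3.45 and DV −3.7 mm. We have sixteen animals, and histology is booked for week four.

Raise the injection to DV −3.3 mm and keep your other settings. That depth should put tau in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, largely sparing the dentate. At −3.7, expect dentate spread and weaker CA1 labeling despite the driver. Deeper injections may recruit Wfs1 stellate cells that join the perforant path, although this is unproven.

The boundary is poorly defined, so try both depths with a Cre-dependent reporter before committing your cohort. Co-stain for Wfs1 and reelin, and check for axon terminals in CA1 stratum lacunosum versus the dentate molecular layer.

In the tau animals, classify each injection's center and ventral extent without seeing the hippocampus, and analyze ventral placements separately. Across sagittal sections about 0.9 to 3.2 mm lateral, count somata at least twice as bright as negative neurons in the same image. Divide by subfield area, and expect CA1 density minus dentate density to be positive.

Finally, confirm that tau is mostly entorhinal at one week, and probe CA1 for transgene RNA, since its neurons also express Wfs1.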